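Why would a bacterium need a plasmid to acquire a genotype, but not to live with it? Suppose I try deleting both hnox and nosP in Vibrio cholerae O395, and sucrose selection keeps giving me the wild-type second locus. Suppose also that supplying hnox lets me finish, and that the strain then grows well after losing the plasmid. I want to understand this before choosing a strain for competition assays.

This mutant does behave that way, and the cause of the construction barrier remains unresolved. The right procedure follows from what each result measures.

1. A deletion colony appears only if a cell recombines appropriately, survives counterselection and keeps growing. Its probability is the product of those three chances, each conditional on the preceding steps.
2. A product near zero doesn't reveal which factor is small. Failed construction therefore cannot establish lethality.
3. The plasmid route changes the vector content and culture conditions as well as supplying hnox. Its success doesn't prove that hnox is responsible.
4. Curing tests continued growth separately, and the cured mutant grows nearly like wild type.
5. An extra mutation could explain such growth, and this strain has lost part of nadC. Restoring nadC leaves growth unchanged, ruling out that explanation. The loss may be accidental or may have eased counterselection.

So passage without kanamycin, replica plate for sensitive clones, and sequence before and after. Test extra mutations by confirmed re-expression and by deleting each gene alone. Use the cured, verified strain in your competitions, with wild-type and single-mutant comparisons and no antibiotic or inducer.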